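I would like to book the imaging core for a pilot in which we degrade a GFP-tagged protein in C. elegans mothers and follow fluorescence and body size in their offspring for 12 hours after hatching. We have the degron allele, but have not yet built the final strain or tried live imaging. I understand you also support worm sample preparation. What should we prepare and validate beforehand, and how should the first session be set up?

I'd build and validate the strain first, and meanwhile book a short technical session with your existing GFP allele. Allow about four to six weeks for crosses and checks before the full pilot.

Beforehand, you should:

- Cross in a germline TIR1 that persists into oocytes and early embryos, such as a sun-1 driven line, and confirm that both loci are homozygous. The more distal gld-1 driver may leave hatchling levels unchanged, depending on the target. Somatic TIR1 could keep degrading the protein in the offspring.
- Treat L4 mothers for about 24 hours, titrating from 250 µM up to 1 to 4 mM IAA, or using 1 to 5 µM 5-Ph-IAA for TIR1(F74G). Confirm that embryos lose GFP and still hatch, and that new hatchlings have less background-subtracted fluorescence per body area. If high doses leave them unchanged, change the driver.
- Check that untreated animals grow normally and that their L1s are clearly brighter than untagged ones.
- Prepare treated and solvent controls for both the final strain and a TIR1-only strain, which gives you autofluorescence and any effect of auxin itself.

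For mounting, I'd use agarose microchambers with one embryo and OP50 in each, roughly 300 to 400 µm wide and 10 to 15 µm deep. Anesthetic pads stop feeding and growth, so they only suit snapshots. Rinse embryos free of auxin and load them shortly before hatching.

For the first full session:

- Aim for 15 to 20 embryos per condition, ideally in one mount, held at 20°C. A small effect may later need about 100 across three sessions.
- Use widefield at 10x or 20x, with brightfield and GFP every 10 minutes and hardware autofocus if available.
- Keep exposures near 10 ms to limit blur, with fixed settings that don't saturate the controls.
- Book about 18 hours, so that you can align each animal to its own hatching. Compare the first six hours closely, since protein levels and growth can recover during L1.
- Image a few controls only at the start and end to check for phototoxicity.

If chambers prove troublesome, sampling synchronized larvae from plates every three hours will give you population curves. With your booking request, please include the genotype, where the protein is expressed and a GFP snapshot, so we can confirm the microscope and chamber options.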